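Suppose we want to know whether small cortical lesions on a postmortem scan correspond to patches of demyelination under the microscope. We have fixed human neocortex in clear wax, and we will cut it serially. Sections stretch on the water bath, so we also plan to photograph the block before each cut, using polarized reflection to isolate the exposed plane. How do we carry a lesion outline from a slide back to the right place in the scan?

The outline travels through the block photographs, so they must show anatomy you can match. Optics suggests placing camera and lamp on opposite sides at Brewster's angle, about 57° from the normal for paraffin, with the polarizer passing the s-polarized reflection. Do precisely that with neocortex and you get faint tissue contrast crossed by prominent vertical stripes.

So treat that geometry as your starting position. Keep the camera and polarizer still, raise the lamp a few degrees, and aim it back at the block. Now the contrast is better, and gray and white matter have traded places in brightness. Name them by their anatomy, and reset any thresholds.

You will still see stripes, which are possibly marks from the blade. Resist chasing them with the lamp. A larger offset can remove them while letting deeper tissue into the picture, and you would then be matching a slide to structures it does not contain.

Inspect a tissue edge that dips under the wax, choose the least offset that shows clear anatomy without show-through, and keep it for every photograph you register.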